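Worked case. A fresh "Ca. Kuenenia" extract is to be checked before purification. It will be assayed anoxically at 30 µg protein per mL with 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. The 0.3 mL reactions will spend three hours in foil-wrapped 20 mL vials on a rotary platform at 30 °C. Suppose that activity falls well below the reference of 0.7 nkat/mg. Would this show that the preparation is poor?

A sample is being judged against a benchmark while being handled differently from the standard method. In any such comparison, the effect of the handling gets attributed to the sample. Changes that seem helpful are especially easy to overlook.

Here the change is rotation. Because a larger headspace raises activity, probably by removing inhibitory NO, swirling looks as if it could only flatter the extract. In practice, shaking has been found to lower Kuenenia activity. The observation is sparsely documented and unexplained, and supplies no correction factor. A low result would thus be ambiguous, and discarding the extract might waste good material.

Judge the preparation in static vials, retaining the large headspace. At this slow turnover, diffusion should be enough to clear NO from a millimeter of liquid. Stand the same mixture in the dark at 30 °C, sample over two to four hours, and subtract an enzyme-free blank. At 30 µg/mL, an extract matching the reference consumes about 75 µM nitrite per hour. Question the preparation if it still falls well short, and omit shaking unless paired replicates demonstrate an advantage.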